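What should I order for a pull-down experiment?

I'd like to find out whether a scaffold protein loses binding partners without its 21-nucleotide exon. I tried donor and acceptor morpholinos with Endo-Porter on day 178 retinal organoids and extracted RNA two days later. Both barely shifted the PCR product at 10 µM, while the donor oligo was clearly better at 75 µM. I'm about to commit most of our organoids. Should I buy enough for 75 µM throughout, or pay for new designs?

Either purchase would treat a two-day result as the most your oligo can do, and it is probably only the beginning. In organoids this old, skipping can keep increasing for a month. Think of about a third of transcripts from one 10 µM addition, and better than half if you repeat it weekly. Meanwhile, toxicity climbs from about 25 µM, so at 75 µM you risk making lysate from injured tissue.

Here is what I would do.

1. Keep the donor oligo. Your high concentration was useful for ranking the pair.

2. Check lactate dehydrogenase release around 10 µM and choose a concentration that stays near control levels, however faint the early band.

3. Order enough for at least four weekly doses, plus a pilot and the same amount of control oligo.

4. Pilot one dose against weekly doses for at least four weeks, with same-age controls at each harvest. Write down every feed, since changing medium removes available oligo.

5. Score each harvest as 100 × skipped / (skipped + full-length). Cross-check by qPCR: the exon-containing transcript should fall by a similar percentage if it was nearly the only form initially and total mRNA holds steady.

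6. If you need more skipping, try extra time or doses before extra concentration. A curve that ends on its highest value hasn't shown you its peak.

7. Do the pull-down at week four or later, as the pilot indicates.

8. Measure total mRNA, blot the inputs and include a knockdown of all isoforms. In-frame skipping can lower protein abundance, and less bait could look like lost binding.

Don't omit the pilot. The evidence behind this schedule is sparse and says nothing past a month. It may not transfer if you change chemistry or delivery, or if your skipped transcript undergoes nonsense-mediated decay.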